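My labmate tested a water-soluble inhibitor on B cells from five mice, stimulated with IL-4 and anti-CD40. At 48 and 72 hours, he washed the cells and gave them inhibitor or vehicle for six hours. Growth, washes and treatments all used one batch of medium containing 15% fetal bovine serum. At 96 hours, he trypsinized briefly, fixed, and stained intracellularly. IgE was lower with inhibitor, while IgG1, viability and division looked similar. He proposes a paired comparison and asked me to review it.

IgE-positive cells arise in these cultures when IL-4 and CD40 signals induce switching, helped by glucocorticoids from the serum. When a drug is delivered in serum-free medium, two six-hour exposures can themselves reduce IgE and leave IgG1 nearly intact. Such protocols call for roughly 100 ng/mL corticosterone or dexamethasone during the exposures.

His cells, however, had the same 15% serum at every stage, including treatment. Their hormone supply was never interrupted, so there is nothing to replace. Adding steroid could simply lift IgE above its usual baseline.

The proposed analysis is appropriate. He should average replicate wells, subtract the vehicle IgE percentage from the inhibitor percentage for each mouse, and report the mean difference with its confidence interval. A paired t test is suitable if those differences are reasonably close to normal. IgG1, viability and division should be presented the same way.

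If the interval lies below zero, he can conclude that the inhibitor reduces the IgE-positive fraction under these culture conditions. I would tell him to proceed.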